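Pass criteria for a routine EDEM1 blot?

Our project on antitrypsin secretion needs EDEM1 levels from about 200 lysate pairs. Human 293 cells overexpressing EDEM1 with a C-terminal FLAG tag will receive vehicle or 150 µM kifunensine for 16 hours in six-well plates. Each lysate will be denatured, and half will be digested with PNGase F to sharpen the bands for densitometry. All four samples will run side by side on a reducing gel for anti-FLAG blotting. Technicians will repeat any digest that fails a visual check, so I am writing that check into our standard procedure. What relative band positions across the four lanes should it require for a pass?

The blot records mobility, whereas the check is meant to establish whether PNGase F worked. Mobility reflects the polypeptide and everything attached to it, so a valid criterion must involve only differences that repeating the digest could correct.

Within one lysate, the two halves differ only by digestion. EDEM1 carries several N-glycans of roughly 2 kDa each, so their removal should give a clear downward shift. Kifunensine leaves high-mannose chains, which PNGase F cleaves readily after denaturation, and the C-terminal tag is unaffected. The same requirement therefore holds for both treatments, with partial digestion leaving signal at or just below the starting position.

Between the undigested lanes, kifunensine should slow EDEM1 slightly by preserving mannose residues. That small shift reports drug action, however, and says nothing about the digest.

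It is tempting to require that the two digested lanes align, but this assumes that 16 hours of kifunensine alters nothing except N-glycans. Inhibiting mannosidases also disturbs ER protein disposal, and overexpressed EDEM1 could then differ in O-glycosylation or processing, neither of which PNGase F reverses. Variable signal sequence cleavage could likewise leave a doublet after complete digestion. A persistent offset is only a risk, but it would be systematic, sending good digests back repeatedly across 200 pairs. Dropping the alignment rule costs little, because a substantially failed digest is visible against its own undigested half.

Pass a digest when its EDEM1 signal runs clearly below the undigested half of the same lysate, with no residual starting band or ladder of intermediates. Do not require a single band, or any particular alignment between vehicle and kifunensine lanes, even after digestion. The downward shift is highly dependable, while identical mobility of the two digested samples is too uncertain to make a condition of passing.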